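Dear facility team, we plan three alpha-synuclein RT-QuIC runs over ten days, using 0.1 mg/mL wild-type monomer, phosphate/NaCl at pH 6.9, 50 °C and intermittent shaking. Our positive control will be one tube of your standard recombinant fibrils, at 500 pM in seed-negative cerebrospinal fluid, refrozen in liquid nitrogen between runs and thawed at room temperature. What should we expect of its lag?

A reused control accumulates handling, which can change its activity even though its concentration is fixed. With these fibrils, freezing and thawing can shorten lags, perhaps through breakage, and make later runs look more sensitive.

That behaviour belongs to dilutions in water, though. Yours is in cerebrospinal fluid, where five cycles produce no obvious change under these conditions, and your schedule stays below five. The fluid will also be identical each time.

Expect similar lags in all three runs, with ordinary plate-to-plate variation. Use the one tube as planned, and book your usual run length.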